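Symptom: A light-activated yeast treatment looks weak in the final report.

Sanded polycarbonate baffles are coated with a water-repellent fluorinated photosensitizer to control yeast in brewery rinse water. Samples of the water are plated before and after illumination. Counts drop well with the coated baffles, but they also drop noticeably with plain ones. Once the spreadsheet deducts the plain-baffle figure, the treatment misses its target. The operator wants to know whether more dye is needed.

Likely cause: The deduction may be too large. Yeast can stick to sanded plastic and vanish from water samples, but coating replaces that surface. A hydrophobic fluorinated layer can almost abolish such losses, although you might expect it to catch more cells. The spreadsheet then removes a background that the treated tank lacks.

Test: Before adding dye, run coated baffles in darkness. Reduced adhesion has been seen only for one bacterial strain and one coating in buffer, so it needs checking for yeast. Include coated lit, plain lit and plain dark runs, with at least three replicates of everything and matching finish, aeration, temperature and timing.

Fix: Convert each run to L = log10(starting count / final count). The photosensitized effect is [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)], assuming independent losses. If coated baffles remove almost nothing in darkness and the plain runs agree, credit essentially the entire drop to the treatment. If coated baffles do remove many cells unlit, recover and plate the attached yeast and compare total survivors.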